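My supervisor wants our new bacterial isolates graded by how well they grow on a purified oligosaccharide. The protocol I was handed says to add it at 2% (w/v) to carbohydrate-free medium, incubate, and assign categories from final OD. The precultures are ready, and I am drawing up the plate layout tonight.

I should make room for lower doses. More oligosaccharide can mean less biomass, and 2% might cost nearly half the peak yield. How widely that happens is unknown, so I'll check 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with everything else constant, in biological triplicate for about 72 hours. I'll plot blank-corrected final OD and screen near the peak, keeping a second dose. No isolate gets called weak, moderate or acid-limited before I have its own curve and its shortfall, 1 − (screening OD / peak OD).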